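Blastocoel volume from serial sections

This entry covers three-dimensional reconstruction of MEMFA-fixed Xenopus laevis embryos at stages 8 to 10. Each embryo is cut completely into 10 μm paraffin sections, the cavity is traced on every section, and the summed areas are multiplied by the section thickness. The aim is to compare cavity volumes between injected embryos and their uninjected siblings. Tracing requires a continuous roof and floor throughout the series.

The blastocoel floor is packed with yolk, which reportedly sections better after prolonged clearing. If it crumbles, the gaps inflate your volumes.

1. Dehydrate so that xylene can enter: 70% ethanol for 24 hours, then absolute ethanol and absolute isopropanol for one hour each.
2. **Clear in pure xylene for 12–16 hours**, despite its reputation for causing brittleness. Brief clearing may leave alcohol that excludes wax.
3. Infiltrate with paraffin at 65°C for one hour, since longer heating is untested.
4. Check for intact floors in spare embryos first, because the support is only qualitative.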